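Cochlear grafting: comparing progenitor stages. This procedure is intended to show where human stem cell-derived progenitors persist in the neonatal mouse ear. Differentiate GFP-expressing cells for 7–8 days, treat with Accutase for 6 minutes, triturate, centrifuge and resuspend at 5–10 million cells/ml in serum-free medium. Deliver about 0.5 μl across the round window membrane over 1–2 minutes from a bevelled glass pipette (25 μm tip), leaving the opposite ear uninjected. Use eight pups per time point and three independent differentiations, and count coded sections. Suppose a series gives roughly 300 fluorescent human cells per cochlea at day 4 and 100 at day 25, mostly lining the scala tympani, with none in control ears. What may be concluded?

Let's follow a cell from the dish. It loses its attachments in Accutase, is triturated and spun, then waits in serum-free medium. Some cells will die from detachment, and others will settle or clump, especially if the wait is long. We nominally deliver 2,500–5,000 cells, but the live dose could be appreciably lower. That affects any survival percentage, though it cannot create human cells weeks later.

Next our cell passes through the tip, where we might worry about shear. Half a microlitre over one to two minutes through 25 μm gives a mean speed of roughly 1–2 cm per second and a wall stress of roughly 3–5 pascals. A cell 10–15 μm across fits through and feels that for milliseconds. Acute membrane rupture generally needs much greater stress, so substantial killing here is unlikely.

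It then enters the perilymph of the scala tympani, where it can attach, wash back out or drift towards the cochlear aqueduct. The nearest surface is the scala lining, and tissue barriers separate it from the sensory epithelium, so the observed location makes sense. Could we be counting the remains of dead cells? Debris might contribute early, but engulfed GFP is degraded, so it would hardly explain a hundred fluorescent cells at day 25. The empty control ears also argue against ordinary autofluorescence or appreciable spread to the opposite side.

We can conclude that some grafted cells or their descendants persist for at least 25 days, mainly along the scala tympani, with detectable numbers falling by about two thirds after day 4. The counts equal roughly 6–12% and 2–4% of the nominal dose, and reflect the net result of retention, death, division and continued GFP expression. They do not establish hair cell differentiation, functional integration or an advantage over another progenitor stage.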